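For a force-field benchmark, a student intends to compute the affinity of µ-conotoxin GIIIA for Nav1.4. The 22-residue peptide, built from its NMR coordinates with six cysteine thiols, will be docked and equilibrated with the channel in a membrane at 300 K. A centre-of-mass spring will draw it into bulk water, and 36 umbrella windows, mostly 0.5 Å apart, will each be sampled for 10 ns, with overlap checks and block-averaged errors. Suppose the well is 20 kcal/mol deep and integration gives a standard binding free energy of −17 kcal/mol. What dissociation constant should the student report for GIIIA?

I can do the conversion first. At 300 K, RT is 0.596 kcal/mol, so Kd is exp(−17/0.596) times 1 M, or about 4 × 10⁻¹³ M. The standard free energy is the right input, rather than the 20 kcal/mol well depth. But 0.4 pM is far tighter than the roughly tens of nanomolar at which GIIIA blocks this channel, so I want to check what was simulated.

The peptide was built with six cysteine thiols. In native GIIIA, those cysteines form three disulfide bonds, which hold this short chain in its binding shape. A classical force field cannot form bonds absent from the topology, so this model is the fully reduced peptide. Starting from NMR coordinates makes it look right initially without making it the same molecule.

That bears on whether pulling could leave it deformed. With the disulfides present, I would expect gentle pulling to cause little lasting strain. Without them, the peptide can stretch or unravel as it leaves the pore, and 10 ns per window is far too short to equilibrate its conformations. Unrelaxed strain could deepen the apparent well by several kcal/mol, while staying artificially folded would omit the cost of ordering a floppy chain. Each 1.4 kcal/mol changes Kd tenfold. Good overlap and small block errors would not expose either problem, because a trapped conformation can look very stable. I can't say how much of the discrepancy arises this way, and no simple correction would recover the native value.

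I would have the student report no dissociation constant for GIIIA from this run. The 0.4 pM figure is only a nominal, probably unconverged result for the reduced peptide, and it cannot fairly test the force field. The student should rebuild the topology with the three disulfides specified in the NMR entry, confirm that the fold holds in bulk water, and repeat the equilibration and umbrella sampling.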